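Why should an ordinary ewe fail a genetic test for being female? The test measures relative X-chromosome coverage against cutoffs set in humans. With one sheep reference genome, coverage runs low, possibly from incomplete assembly. A diagnostic rule encodes what was typical of its original subjects, and more precise measurement cannot remove that bias.

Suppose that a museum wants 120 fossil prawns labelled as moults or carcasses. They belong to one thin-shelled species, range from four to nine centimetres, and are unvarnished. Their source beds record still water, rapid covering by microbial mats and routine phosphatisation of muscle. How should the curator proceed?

The established cuticle test likewise originated in different subjects, and expects new ones to behave like them. It was drawn from thick-shelled lobsters, and treats surviving inner lamination as the mark of a carcass. Whereas the ewe merely goes unassigned, a laminated prawn moult would receive the wrong label.

Such moults exist, complete with fine inner laminae, though their frequency is unknown. Sheep still form two clusters, allowing new cutoffs, but these cuticles can be indistinguishable, so a different character is needed.

The curator should search for muscle in visible and 365 nm light, labelling specimens that have it as carcasses. Apparently empty bodies need spectra from several spots of about one square millimetre, taken through a 410 nm long-pass filter, normalised to their maxima and compared with local muscle and cuticle. Verified absence in a well-exposed body indicates a moult, most securely with selective carapace loss. Anything supported only by lamination is labelled indeterminate.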